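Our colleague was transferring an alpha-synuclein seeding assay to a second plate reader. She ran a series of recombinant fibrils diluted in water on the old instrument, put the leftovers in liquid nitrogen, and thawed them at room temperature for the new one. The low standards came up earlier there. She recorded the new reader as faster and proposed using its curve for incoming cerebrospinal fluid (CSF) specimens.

The comparison confounds the reader with sample handling. A single freeze can shorten the lags of water-diluted fibrils, particularly dilute ones, and repeated cycles shorten them further. She should run fresh and thawed dilutions on both instruments, since the size of this effect is not well established.

Her specimens need a curve made in seed-negative CSF, where freezing has no obvious effect. That fluid can itself hasten or delay seeding, depending on the laboratory. She should therefore compare identical spikes in water and several donors' CSF, and regard between-donor quantities as rough estimates.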